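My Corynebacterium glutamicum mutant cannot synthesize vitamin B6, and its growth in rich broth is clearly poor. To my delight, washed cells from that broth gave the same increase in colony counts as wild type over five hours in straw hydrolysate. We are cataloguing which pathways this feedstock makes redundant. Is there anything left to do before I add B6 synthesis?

Yes, rerun it with B6-depleted cells. Washed bacteria retain reusable cofactor, and an amount that restricts them in broth might support hours of normal multiplication in hydrolysate. Prepare both strains in defined medium at two B6 levels, one ample and one that limits mutant yield but keeps cells alive. Follow each in hydrolysate for more generations, with and without B6 restored. If just the depleted mutant fails and B6 rescues it, synthesis is probably needed. If it keeps pace throughout, add your entry. The precedent for this effect is slim, so rely on that comparison.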